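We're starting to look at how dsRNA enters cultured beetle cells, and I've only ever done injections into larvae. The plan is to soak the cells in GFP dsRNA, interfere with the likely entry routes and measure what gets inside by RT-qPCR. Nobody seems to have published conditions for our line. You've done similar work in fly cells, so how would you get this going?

I'd first establish that your line takes up dsRNA and that you can distinguish it from surface-bound material. Fly S2 cells, which use scavenger receptors and clathrin, are a reasonable starting point.

1. Make a 300 to 500 bp GFP dsRNA. Incubate some in conditioned medium and run a gel, since secreted nucleases can mimic poor uptake.
2. Try 0.1, 1 and 10 µg/mL for 15, 60 and 240 minutes, with about 200,000 cells per well in serum-free medium. Include untreated, time-zero and ice controls.
3. Wash, trypsinize and treat with RNase III or Benzonase, checking that this removes most of the ice signal.
4. Heat the extracted RNA with primers at 95°C for three minutes and snap cool, because duplexes reverse transcribe poorly. Include a standard curve, a reference gene and no-RT controls.
5. At an early time point, titrate around 10 µM chlorpromazine for clathrin, 25 µM EIPA for macropinocytosis and 100 µg/mL fucoidan for scavenger receptors. Pretreat for 30 minutes, include vehicle and check viability by dye exclusion, since leaky cells inflate uptake.
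6. Confirm hits by knocking down the relevant genes, such as clathrin heavy chain.

If uptake looks weak, image labeled dsRNA and compare soaking with transfection using an endogenous target. Silencing only after transfection points to poor entry or endosomal escape. If only a few cells light up, even slight drug damage could mask inhibition, so choose doses that keep leaky cells well below that fraction.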